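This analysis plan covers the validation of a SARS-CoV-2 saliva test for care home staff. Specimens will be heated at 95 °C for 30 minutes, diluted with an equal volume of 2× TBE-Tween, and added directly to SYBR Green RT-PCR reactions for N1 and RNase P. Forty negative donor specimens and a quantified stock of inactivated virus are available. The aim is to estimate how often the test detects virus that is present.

Most analysts would vortex each specimen before loading and accept any negative with normal RNase P. However, resuspended particulates can delay viral amplification past the cutoff, and RNase P can amplify even when the viral signal is lost.

We will therefore rest heated, buffered specimens upright at room temperature for five minutes or longer. Each 15 µL of master mix will receive 5 µL of supernatant, and any disturbed tube will settle again.

Because laboratories disagree about the benefit, we will measure it, as should anyone adopting this plan. Each unpooled specimen will receive about a million genome copies per mL before heating and will be tested in replicate, both settled and mixed. The cutoff will be fixed beforehand from our standard curve and detection limit.

For each handling, we will report the fraction detected and the observed minus expected Ct. Undetected spikes will count as misses regardless of RNase P. During screening, a failed spiked aliquot or a clinically doubtful negative will prompt extraction or a swab.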